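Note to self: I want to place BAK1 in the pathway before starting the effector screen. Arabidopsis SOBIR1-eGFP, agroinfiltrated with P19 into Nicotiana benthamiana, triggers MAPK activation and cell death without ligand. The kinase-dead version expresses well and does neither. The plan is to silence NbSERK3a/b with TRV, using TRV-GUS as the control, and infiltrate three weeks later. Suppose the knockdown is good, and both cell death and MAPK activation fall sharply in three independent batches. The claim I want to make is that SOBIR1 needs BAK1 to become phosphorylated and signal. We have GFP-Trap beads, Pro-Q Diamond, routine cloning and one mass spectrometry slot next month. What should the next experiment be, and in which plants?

Losing both cell death and MAPK activation would suggest that SOBIR1 signalling needs SERK3, but BAK1 could still act after SOBIR1 has phosphorylated itself. The obvious next step is to pull down SOBIR1-eGFP from silenced and TRV-GUS plants, stain with Pro-Q Diamond and send the bands for mass spectrometry.

If that were done properly and still told me nothing, what would be the cause? Off-target silencing is possible, but would hardly spoil the measurement. The tag evidently permits signalling, and harvesting before collapse avoids dying tissue. The likelier culprit is too little receptor. These would be older plants, three weeks into a viral infection, with SERK3 silencing also affecting growth. Cell death and MAPK activation are amplified outputs that need little protein, whereas phosphostaining and site mapping need plenty.

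I think that risk is substantial. P19 counters silencing but cannot restore leaf condition, and good expression in ordinary plants does not guarantee it after TRV. Even with enough protein, removing BAK1 would not distinguish its kinase activity from a role in stabilising SOBIR1.

Excess kinase-dead BAK1 in young, uninfected plants addresses both problems. It should compete with endogenous SERKs while preserving the physical partnership, and it needs only routine cloning. Wild-type BAK1 controls for overexpression. Competition may affect related SERKs too, but the silencing result would supply separate support for SERK3.

Autophosphorylation could keep the total stain high even if important sites depend on BAK1, so an unchanged band would not refute the claim. That makes quantitative site comparison the best use of the slot.

I will coexpress SOBIR1-eGFP with kinase-dead BAK1, wild-type BAK1 or empty vector in young, unsilenced N. benthamiana, with kinase-dead SOBIR1 as the baseline, then take early GFP-Trap samples through Pro-Q and mass spectrometry. Before submitting, I will check that inactive BAK1 suppresses MAPK activation and that SOBIR1 recovery is comparable. I am fairly confident this will be interpretable, but I expect it to support a claim about full phosphorylation, with some autophosphorylation remaining.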